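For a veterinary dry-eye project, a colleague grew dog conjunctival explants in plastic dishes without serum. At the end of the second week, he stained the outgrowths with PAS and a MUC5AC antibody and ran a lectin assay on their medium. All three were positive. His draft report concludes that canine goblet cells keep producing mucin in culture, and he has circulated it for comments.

Review: The conclusion is premature, because mucin carried over from the animal could explain all three positives. Human outgrowths can stain and secrete after losing MUC5AC transcripts, and whether dog cells do likewise needs checking.

Repeat the work with each dog's fresh epithelium as the baseline. At one and two weeks, measure MUC5AC mRNA and the blot smear from roughly 500 kDa upward, using reagents validated for dogs. Follow cellular and released mucin too, normalized to cell protein. Keep the claim only if all four are sustained, and withdraw it if the transcript disappears.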